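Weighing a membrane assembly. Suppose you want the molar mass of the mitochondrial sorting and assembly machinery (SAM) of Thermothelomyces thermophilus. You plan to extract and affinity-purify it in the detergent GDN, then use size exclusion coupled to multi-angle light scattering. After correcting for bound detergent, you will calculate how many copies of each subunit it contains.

Most people would purify in ordinary buffered saline and trust the corrected mass. However, T. thermophilus SAM prepared that way contains artificial dimers, and subtracting detergent cannot subtract a second complex. Supplying 200 mM arginine from extraction through affinity elution enriches this protein in single copies. Add it to each of those buffers and recheck their pH. Before measuring, run the concentrated material on a blue-native gel, which keeps assemblies intact, to see how much dimer persists. Then calculate subunit numbers from the single-complex peak alone.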